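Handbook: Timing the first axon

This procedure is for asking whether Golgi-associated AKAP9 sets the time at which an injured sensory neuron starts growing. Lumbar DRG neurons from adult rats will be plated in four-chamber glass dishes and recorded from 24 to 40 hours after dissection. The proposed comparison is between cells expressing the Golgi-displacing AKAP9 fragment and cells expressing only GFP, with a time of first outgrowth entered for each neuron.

Sixteen hours of filming requires lasting health, and this fragment reduces long-term viability in these neurons. Dying cells can pass for late starters, so reserve it for brief assays in healthy cells.

1. Start with CRISPR knockout, which permits long imaging. Nucleofect fresh cells with BFP-marked AKAP9-targeting Cas9 and membrane GFP, at 0.5–1 µg each and no more than 2 µg altogether.
2. Include a non-targeting guide at equal DNA, because the plasmid could slow growth.
3. Stain sister coverslips for AKAP9 and GM130 at 24–30 and 48 hours, since early depletion cannot be assumed.
4. Image every 10–20 minutes at 20–50 ms. Score living, initially axonless cells blind, logging deaths separately so they never count as delays.
5. Track the same neurons from 24 to 64 hours. Whether the fragment or the loss of Golgi AKAP9 does the harm is unsettled, so knockout might merely postpone it.
6. Report a delay only when depletion is confirmed, controls grow axons, survival matches and an independent guide agrees.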